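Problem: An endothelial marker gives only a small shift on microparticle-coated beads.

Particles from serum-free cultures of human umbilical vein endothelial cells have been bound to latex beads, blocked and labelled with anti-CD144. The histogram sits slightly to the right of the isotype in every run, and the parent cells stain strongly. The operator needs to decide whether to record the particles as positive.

Possible causes: The shift may reflect sparse CD144, antibody on the latex, or antibody adhering to particles regardless of antigen. An isotype cannot separate these, and empty beads reveal only the second.

Deciding test: Obtain microparticles from cells shown to lack CD144, ideally more than one leukocyte line. Match the medium, isolation, particle load and anti-CD144 staining to the endothelial sample. Include CD41 on platelet microparticles to confirm that the assay works.

Bead check: Add anti-CD144 to blocked beads carrying no particles. Blocking suffices in some laboratories but not in others. If fluorescence remains, try labelling the particles in suspension, washing for one hour at 20,000 × g, and coupling afterwards. Process an antibody-only tube alongside to reveal pelleted aggregates. Neither sequence is proven superior, and both require the leukocyte particles.

Interpretation: Take endothelial minus leukocyte particle fluorescence. Record a positive only if the excess reliably surpasses the variation between negative preparations. Record similar shifts as "no specific staining detected." Few markers have been checked this way on beads, so repeat these controls for every new antibody.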